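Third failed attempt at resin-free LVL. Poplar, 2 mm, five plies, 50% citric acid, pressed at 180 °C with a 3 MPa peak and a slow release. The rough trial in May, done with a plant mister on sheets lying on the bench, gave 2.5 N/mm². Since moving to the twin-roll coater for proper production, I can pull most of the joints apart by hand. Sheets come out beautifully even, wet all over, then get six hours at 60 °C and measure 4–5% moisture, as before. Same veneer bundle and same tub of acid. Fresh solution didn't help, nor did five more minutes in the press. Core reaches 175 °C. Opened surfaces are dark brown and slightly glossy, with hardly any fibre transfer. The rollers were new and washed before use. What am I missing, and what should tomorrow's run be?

The coater wets both faces, while the mister probably reached only the top. With citric acid alone, poplar can delaminate where two coated faces meet. The acid bonds the wood's own polymers, so excess may block close contact, which fits the gloss. Whether placement or dose is responsible is uncertain.

1. Tomorrow, spray only the tops of four sheets with about 134 g/m² of your 50% solution. Mark them, stack coated side up and add a bare fifth sheet. Keep drying and pressing unchanged.
2. Weigh sheets immediately before and after coating by each method. Half the gain is acid.
3. Press coater panels at 67 and 134 g/m² of solution on each face, tightening the metering gap as needed. If only the heavier fails, blame dose. If both fail, suspect placement or the rollers.

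For production, feed only one roller. If only spraying works at equal dose and placement, the rollers may be driving solution into the wood, so ease the nip or keep spraying by weight.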